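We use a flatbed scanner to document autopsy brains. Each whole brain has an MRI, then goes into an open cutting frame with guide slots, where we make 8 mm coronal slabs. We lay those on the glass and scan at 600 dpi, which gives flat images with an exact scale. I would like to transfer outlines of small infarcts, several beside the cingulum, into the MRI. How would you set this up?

Images like yours record tissue after it has settled in the frame, been pushed by a blade and been moved onto glass. The slots guide the knife, but the fissure can still widen and the hemispheres can probably creep past one another. A perfectly flat image may thus contain an abrupt change in MRI depth, which defeats a single smooth surface.

Build a volumetric mask for either hemisphere and solve two registrations per image. Downsample to MRI resolution and use modality independent neighborhood descriptors to match the grayscale contrast. Estimate pose first, affine shape next, and then in-plane motion at some 32 evenly spaced nodes. Conclude each registration by adjusting the nodes in depth and in plane at the same time, which undoes stretching that merely disguised a depth error. Permit through-plane travel of at least 6.5 mm.

Transfer the infarcts with T = wT_left + (1 − w)T_right, where w ramps from one to zero across the midline, so that medial outlines stay continuous. Shearing is an inferred explanation and the ramp is untested. Look for folding, and verify positions against vessels you did not use for alignment.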